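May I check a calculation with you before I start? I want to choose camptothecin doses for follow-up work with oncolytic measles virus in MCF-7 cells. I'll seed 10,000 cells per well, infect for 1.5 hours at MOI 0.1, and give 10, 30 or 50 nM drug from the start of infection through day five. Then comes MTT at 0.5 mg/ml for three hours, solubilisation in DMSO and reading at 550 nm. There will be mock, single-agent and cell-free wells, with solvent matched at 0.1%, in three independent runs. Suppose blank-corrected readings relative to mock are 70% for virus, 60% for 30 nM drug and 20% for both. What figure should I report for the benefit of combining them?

Each agent already lowers the signal, so we need the value expected if they acted independently. On the Bliss model, the surviving fractions multiply: 0.70 × 0.60 = 0.42. You observe 0.20, so that is 80% inhibition against an expected 58%.

I do wonder about the mock wells becoming crowded over five days, since a plateau there would inflate the apparent interaction. However, the mock would have to under-read by roughly twofold relative to the treated wells to erase this gap. Modest crowding would trim the estimate without changing the case for taking 30 nM forward. Your blanks and matched solvent cover background and vehicle effects.

Calculate the expected-minus-observed difference within each independent run, then give the mean and its spread, and do the same at 10 and 50 nM. For these readings, I would report a Bliss excess of 22 percentage points at 30 nM and MOI 0.1, meaning that the combination leaves about half the MTT signal predicted from independent action (20% versus 42%).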